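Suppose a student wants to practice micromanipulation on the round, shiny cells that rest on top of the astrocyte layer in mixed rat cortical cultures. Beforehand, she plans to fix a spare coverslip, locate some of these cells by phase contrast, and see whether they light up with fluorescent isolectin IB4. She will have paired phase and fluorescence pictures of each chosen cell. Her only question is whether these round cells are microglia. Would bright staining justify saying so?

Start from how the picture forms. The culture contains R round microglia and B branched ones, so the true total is R + B. Antibodies to Iba1 or CD11b label both groups. IB4 brightly labels only the round group, while branched cells barely rise above the background. The number of bright cells is therefore roughly R.

Two consequences follow. Used as a total, the lectin count falls short by about B. Also, if some branched cells round up, R grows while R + B stays constant, which can be mistaken for multiplication. Anyone who needs a total must count with one of the antibodies.

Both errors require a claim about the whole population. The student has already chosen her cells, all of them round, and asks only what they are. B never enters her reasoning, whatever makes branched cells faint. In these cultures, the round IB4-bright cells also carry Iba1 and CD11b, so the identification is sound.

She should stain as planned, match each phase image to its fluorescence image, and call the bright round cells microglia.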